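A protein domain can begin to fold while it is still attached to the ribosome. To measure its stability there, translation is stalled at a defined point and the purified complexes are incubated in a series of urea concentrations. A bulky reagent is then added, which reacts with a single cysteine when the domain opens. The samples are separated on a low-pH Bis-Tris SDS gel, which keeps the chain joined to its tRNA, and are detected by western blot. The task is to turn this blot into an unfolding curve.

Begin by identifying the bands. Although every sample is loaded in SDS, peptidyl-tRNA incubated at intermediate urea concentrations can run faster than it does without urea. A box drawn at one height then misses signal, and the lowered band is easily misread as cleavage or unfolding.

Run the series once without labelling reagent. After incubation, digest part of each sample with RNase A and load it alongside. A level row at the free-chain position shows that the shift depends on the tRNA. If the row is uneven, look for incomplete digestion, proteolysis or gel distortion. The effect is known from one protein system and its mechanism is unsettled, so map its size and range for each construct.

Next, box the bands lane by lane and calculate f = labelled/(labelled + unlabelled). Fit f = a + bK/(1 + K), where K = exp[m([urea] − C)/RT], a is the baseline, b the amplitude and C the midpoint. Stay below about 3 M, because ribosomes dissociate, and fix the denaturant dependence m at the isolated domain's value. The unfolding free energy is mC.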